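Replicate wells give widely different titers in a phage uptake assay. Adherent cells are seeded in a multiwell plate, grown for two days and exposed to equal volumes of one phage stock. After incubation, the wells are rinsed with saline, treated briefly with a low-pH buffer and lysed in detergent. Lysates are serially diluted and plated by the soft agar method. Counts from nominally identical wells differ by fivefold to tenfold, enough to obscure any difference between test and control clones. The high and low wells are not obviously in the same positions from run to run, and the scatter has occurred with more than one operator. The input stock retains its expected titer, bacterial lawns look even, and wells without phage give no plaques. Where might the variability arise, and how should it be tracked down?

My best bet is uneven carryover of extracellular phage. So little input is internalized that a residual droplet, or phage stuck to plastic and released by detergent, can dominate the count. In order of likelihood, I would address:

- Carryover. Block with 1% BSA, wash six times with complete removal, and use three timed two-minute acid strips if the cells tolerate them. Then trypsinize, wash and lyse the cells in fresh tubes.
- Cell loss. Acid and rinsing can lift patches. Coat the wells, pipette against the wall and use PBS containing calcium and magnesium.
- Uneven recovery. Residual acid or incomplete lysis reduces titers, so neutralize first and standardize lysis time and mixing.
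- Titration error or clumps. Spin the stock, dose from one master mix, change tips at every dilution and count 30 to 300 plaques.

To separate these, run one clone with six wells each of your current method, the same without cells, and cells transferred before lysis. Photograph wells before and after washing, and titer one high and one low lysate through three independent dilution series.

Substantial cell-free counts or tighter replicates after transfer indicate carryover. Counts that track remaining cells indicate detachment, while disagreement within one lysate implicates titration.

Surface phage can withstand acid and trypsin, so also titer matched unlysed cells and subtract that count. If it is a large share of the total and your phage's receptor is available in soluble form, test whether repeated washes with excess receptor displace the phage better than acid.

If scatter persists, mix test and control phage carrying distinguishable markers in each well. Their output ratio, corrected for input, cancels most well effects.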